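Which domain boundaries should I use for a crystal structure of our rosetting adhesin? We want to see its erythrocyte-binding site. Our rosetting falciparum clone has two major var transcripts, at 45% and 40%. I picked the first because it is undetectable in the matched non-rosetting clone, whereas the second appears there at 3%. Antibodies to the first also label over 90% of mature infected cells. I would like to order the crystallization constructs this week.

Your second transcript is also abundant and strongly enriched, so you might crystallize a passenger. Cells apparently can display two PfEMP1s, although evidence is limited, and then neither exclusivity nor staining identifies the adhesin. Before refining boundaries, make NTS-DBLα from both variants. Compare their binding to uninfected erythrocytes by flow cytometry, with positive and negative control domains. Test IgG against each for rosette disruption beside irrelevant-variant IgG. Crystallize the one for which staining, binding and disruption agree, even if it is the one your non-rosetting clone weakly transcribes.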